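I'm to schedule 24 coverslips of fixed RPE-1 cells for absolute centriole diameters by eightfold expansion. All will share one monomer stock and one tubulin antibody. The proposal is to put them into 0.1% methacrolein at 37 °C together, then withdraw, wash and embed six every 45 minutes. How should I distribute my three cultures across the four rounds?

Reagent variation would be the standard worry, but the stocks are shared.

What the queue does change is how long a treatment lasts, and processing beyond the best dose often undoes the benefit. Bacterial extracts are a case: ultrasound releases their protein-making machinery, yet too much lowers its activity, possibly through interfering debris.

My coverslips would anchor for between 45 minutes and three hours. Those times leave centrioles under-expanded, probably from overfixation. Balancing cultures across rounds would merely share out the bias, and every mean would be low.

So the schedule has to fit methacrolein's 7–10 minute optimum, since rings are already about 15% smaller at 20 minutes and a third smaller at three hours. I'll hold the coverslips in PBS and take two per culture for each round. Each set gets its own eight-minute anchoring, three prompt five-minute washes, and embedding. I'll check about 20 end-on rings per round against the native diameter to see that they track the gel factor.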